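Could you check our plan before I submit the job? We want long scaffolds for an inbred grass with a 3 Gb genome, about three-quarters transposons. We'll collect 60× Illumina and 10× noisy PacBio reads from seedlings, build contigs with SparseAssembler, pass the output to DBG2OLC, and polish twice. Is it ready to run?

Not quite. One dataset will decide which pieces of another belong together, and nothing vets it first. A landmark that occurs in many places can make distant pieces look like neighbours, so adding landmarks can make matching worse.

DBG2OLC's landmarks are your contigs. Collapsed transposons will probably link unrelated long reads, leaving a shorter, more broken assembly. The evidence comes from one inbred animal, so in grass this is a suspicion to test.

Plot contig depth against length and find the single-copy band, where the long contigs gather. Keep those over about 300 bp and between half and 1.5 times the central depth. Even if most contigs go, the assembly can grow, because the long reads still carry that sequence. Run the filtered and complete sets with identical settings, using `LD 0` for each, and compare N50 and total length together.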